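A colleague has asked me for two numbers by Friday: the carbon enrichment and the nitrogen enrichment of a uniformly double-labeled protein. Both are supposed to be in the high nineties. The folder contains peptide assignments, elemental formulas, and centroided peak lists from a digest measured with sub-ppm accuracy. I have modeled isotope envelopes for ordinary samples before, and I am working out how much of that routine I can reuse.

The part I must replace is the simulator. My habit would be to type new abundances into isotopicdist, but this close to full labeling its peptide masses can stray by more than 5 ppm. I need 1 ppm, because the two labels mimic each other apart from a 6.3 mDa difference in their shifts. I will get direct centroids from emass.

With so little evidence on that error, I want my own check. My fully labeled reference is the unlabeled monoisotopic mass increased by 1.0033548 Da per carbon and 0.9970349 Da per nitrogen. The 100% output must sit well within 1 ppm of it, and the mean at working enrichment must match the summed abundance-weighted atomic masses.

After that, I can grid both abundances to 0.1 percentage point using big, strong peptides. I will scale both maxima to 100, match at 1 ppm, count absent observed peaks as zero, and minimize the root-mean-square intensity difference. I want a compact minimum under about 10, clear of the edges. Envelopes too broad to fit would mean quoting a range.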